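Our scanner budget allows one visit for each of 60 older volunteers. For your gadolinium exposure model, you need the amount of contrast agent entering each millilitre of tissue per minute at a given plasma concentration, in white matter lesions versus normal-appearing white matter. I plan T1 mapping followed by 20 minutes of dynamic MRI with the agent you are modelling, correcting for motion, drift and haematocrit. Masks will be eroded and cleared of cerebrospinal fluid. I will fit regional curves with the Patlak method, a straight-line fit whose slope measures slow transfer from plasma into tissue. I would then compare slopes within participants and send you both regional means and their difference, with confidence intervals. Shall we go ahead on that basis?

The Patlak slope gives the amount of agent entering a unit volume of tissue per minute, divided by plasma concentration. With slow leakage, it reflects vessel wall permeability multiplied by vessel surface area. Findings on lesion vascularity differ between labs, but lesions may have fewer vessels, so similar slopes could conceal leakier walls. That would matter for a claim about barrier integrity, but our exposure model needs total entry per millilitre, which is the combined quantity, measured here with the relevant agent.

Could lower blood flow in lesions limit delivery? White matter receives roughly 0.1 millilitres of plasma per millilitre each minute, while transfer is typically 0.001 per minute or less. Only about one percent at most is extracted on each passage, so even halving the flow would barely alter the slope. Differences in plasma volume are taken up by the intercept.

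As the scan proceeds, plasma concentration falls and agent accumulates outside the vessels, so some will start to return, which Patlak ignores. Taking that upper transfer rate and an extracellular fraction of about 0.2, the return has a time constant near 200 minutes. Over 20 minutes, we would underestimate entry by only several percent, and by less at lower leakage rates. The enlarged extracellular space in lesions would slow the return further.

The signal changes are small enough for scanner drift, head movement or enhancing cerebrospinal fluid to imitate uptake, but the corrections and eroded masks address these directly. T1 mapping accounts for the different starting relaxation times of lesions and normal-appearing tissue. Regional fitting averages down noise, and pairing means that both regions share a plasma curve and a scanning session. One visit is enough for group means, because daily variation becomes part of the spread across our 60 volunteers and hence of the confidence intervals.

Yes, we should go ahead on that basis. We can be fairly confident that the two regional means and their paired difference, with the intervals proposed, will give the exposure model what it needs.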